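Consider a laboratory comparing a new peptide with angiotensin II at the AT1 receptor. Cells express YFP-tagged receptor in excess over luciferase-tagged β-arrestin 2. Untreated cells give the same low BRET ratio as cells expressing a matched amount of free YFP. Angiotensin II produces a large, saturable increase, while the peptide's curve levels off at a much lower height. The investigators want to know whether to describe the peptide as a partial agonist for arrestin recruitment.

Blaming the low plateau on receptor excess would discard a sound result. Excess receptor masks agonism when constitutive activity recruits arrestin beforehand, which raises the baseline. Here the baseline matches the free acceptor control, so expression needs no adjustment. Subtract the vehicle acceptor/donor ratio from each treated ratio, fit both concentration curves, and divide the peptide's maximum by that of angiotensin II. A fraction reproducibly below one supports calling the peptide a partial agonist for arrestin recruitment in this system.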